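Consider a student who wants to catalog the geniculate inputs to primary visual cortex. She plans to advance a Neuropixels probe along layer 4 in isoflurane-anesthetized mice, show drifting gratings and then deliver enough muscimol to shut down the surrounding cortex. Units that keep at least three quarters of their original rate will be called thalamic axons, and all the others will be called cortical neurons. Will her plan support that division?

Remove the three-quarters cutoff, and compare each candidate with the neurons around it. In this preparation, heavy cortical muscimol lowers average thalamocortical axon firing by roughly 80% while nearly silencing local cells. Her rule would put real axons in the cortical column. Results vary from lab to lab, so she should measure the decline in her own mice.

Here is how she should run the experiment. She starts with shape, retaining small, multipeaked or widespread clusters that pass quality checks. For each, she averages up to 50,000 spikes, corrects the sampling offsets between channels and clips the display at 5 µV. She is looking for a second peak that lasts more than 1 ms and covers more than 10 channels on a Neuropixels 1.0.

Next she records a baseline, preferably with a vehicle control. She puts 100 nL of 2.5 mM muscimol into the cortex beside the probe, waits about 5 minutes and gives another dose if local neurons are still active.

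Now, what should she look for? A candidate that fires slowly while its neighbors are almost mute is unlikely to be local. Axons retain some spikes because those spikes start in the thalamus. A candidate that holds its full rate among silenced neighbors also fits an axon, and if that is her general finding, the drop does not apply in her preparation. If both groups stop, or both carry on, she has learned nothing about identity and must revisit dose and spread.

Individual axons and neurons can overlap in their responses, so muscimol cannot finish the job. With the cortex still suppressed, she should inject 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate. Continued firing suggests another source or a missed injection. She should list candidates with the right waveform and surviving activity as putative axons, and count them as confirmed when thalamic silencing removes nearly all that remains.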